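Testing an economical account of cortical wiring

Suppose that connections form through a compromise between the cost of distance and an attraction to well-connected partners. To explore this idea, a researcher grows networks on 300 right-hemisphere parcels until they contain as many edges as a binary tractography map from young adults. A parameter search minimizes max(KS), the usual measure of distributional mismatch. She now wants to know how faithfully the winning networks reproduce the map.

Fidelity has to be established at each distance. With lengths held similar, shuffling short edges disturbs clustering and incurs a heavy penalty. Shuffling long edges incurs a lighter one, despite rearranging the hubs more. A winning score therefore speaks mainly for the short-range pattern.

Compute recovery = shared edges / empirical edges separately for lengths under 30 mm, 30–90 mm and over 90 mm, together with each band's fraction of false model edges. Assess hubs by correlating the parcels' degree ranks. Long-range recovery below a tenth is quite compatible with an excellent fit.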